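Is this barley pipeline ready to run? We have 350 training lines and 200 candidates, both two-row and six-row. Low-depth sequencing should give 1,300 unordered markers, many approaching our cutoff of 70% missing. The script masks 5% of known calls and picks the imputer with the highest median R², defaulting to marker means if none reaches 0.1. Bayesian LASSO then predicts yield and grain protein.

I'd change the selection step first. It holds a contest at one task, reconstructing single values, to fill a position at another, predicting from all the values at once. Those contests can have different winners, since information that barely shows in any one column may become useful over a thousand of them.

Your model draws on relatedness across the genome. Even bad guesses at genotypes probably carry some of that, though nobody has settled the explanation, while a marker mean says the same thing about every line. Your 0.1 rule is most likely to trigger when data are sparsest, which is when random forest and similar methods tend to gain most over means. The script could silently hand you the weaker predictions.

So delete the threshold. An imputer with median R² near zero can still improve trait prediction, and the one with the highest R² needn't predict best.

Impute all 550 lines in one matrix, leaving phenotypes out and keeping fractional values. Make random forest regression the default, with 100 trees per marker and at most ten passes. Have the script cross-validate each imputer against mean filling on exactly the same repeated splits of the training lines. Look within the two-row and six-row groups, because differences between them can inflate pooled accuracy. Then pick the imputer by predictive correlation, separately for yield and protein.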